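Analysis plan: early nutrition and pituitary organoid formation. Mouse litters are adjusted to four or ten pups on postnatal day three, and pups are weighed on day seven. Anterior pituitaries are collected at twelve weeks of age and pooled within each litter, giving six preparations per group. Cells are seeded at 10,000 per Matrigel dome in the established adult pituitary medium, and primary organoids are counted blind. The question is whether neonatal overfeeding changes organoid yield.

Both groups will be compared in the established medium. That factor-rich recipe biases a comparison when some of the cultured cells come from neonates, because it suppresses their outgrowth. Here the intervention is neonatal, but every donor is an adult at collection, so no reduced-medium arm is needed.

Dome counts will be averaged within each preparation and expressed as organoids per 10,000 cells. Groups will be compared by Welch's t-test, with litter as the experimental unit. We will report the difference in means and its 95% confidence interval.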